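What happens to cells before an assay stays with them during it. Slices of mature brain organoids illustrate this well. Plated within hours of cutting, they attach to coated glass, but after days afloat they can fail, possibly because the surface heals. The coating gets blamed for a difference that arose in storage.

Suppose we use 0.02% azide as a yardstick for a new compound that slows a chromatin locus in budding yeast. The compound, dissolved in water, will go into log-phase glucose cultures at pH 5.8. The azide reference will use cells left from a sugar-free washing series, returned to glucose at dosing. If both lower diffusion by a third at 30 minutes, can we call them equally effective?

The reference has passed through a step that the test sample skips, and such steps can alter responsiveness well after they end. Washing corresponds to the slices' time afloat, except that minutes suffice, so working quickly is no assured remedy. It weakens azide's action, which shortens our yardstick and flatters the compound.

Added directly, azide cuts chromatin diffusion by roughly 80%, compared with about a third after washing, probably because direct addition acidifies the cytosol more. Equal effectiveness therefore doesn't follow. To rank them:

1. Split one growing culture into untreated, compound and azide portions.
2. Add both agents directly, using 0.02% azide, and image at 30 minutes.
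3. If washing is required, wash all portions alike and include a refed control.
4. Measure cytosolic pH, and state the delivery route with every comparison.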